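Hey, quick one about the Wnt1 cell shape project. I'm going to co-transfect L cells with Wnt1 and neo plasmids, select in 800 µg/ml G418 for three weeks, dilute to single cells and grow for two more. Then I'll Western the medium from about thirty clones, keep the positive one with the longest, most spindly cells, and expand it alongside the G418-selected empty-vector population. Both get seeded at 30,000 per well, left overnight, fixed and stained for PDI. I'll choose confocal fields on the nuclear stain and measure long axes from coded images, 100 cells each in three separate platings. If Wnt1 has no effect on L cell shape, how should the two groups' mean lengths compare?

Consider what separates your groups besides Wnt1. Both go through transfection and G418, so those effects should largely cancel. However, one group descends from a single clone chosen for being the longest, while the other averages over many lineages with no selection for shape.

That would be harmless if the chosen clone's appearance were temporary, reflecting only local density or cell cycle stage. Some of it will be, and that part will fade on replating. But L cell clones can differ heritably in shape, and integration sites add variation. If ten to thirty clones are positive, the longest will sit roughly 1.5–2 standard deviations above the clonal average. With an illustrative heritable spread of 10%, that could leave a length advantage of roughly 15–20%. Coded images and three platings will faithfully measure that advantage, since every plating uses the same clone.

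So even if Wnt1 does nothing, expect the Wnt1 clone to have the greater mean length, quite possibly reproducibly and significantly. To test Wnt1, choose several positive clones by Western alone and compare them with several empty-vector clones isolated identically, treating the clone as the replicate. Alternatively, compare independently transfected Wnt1 and empty-vector pools.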